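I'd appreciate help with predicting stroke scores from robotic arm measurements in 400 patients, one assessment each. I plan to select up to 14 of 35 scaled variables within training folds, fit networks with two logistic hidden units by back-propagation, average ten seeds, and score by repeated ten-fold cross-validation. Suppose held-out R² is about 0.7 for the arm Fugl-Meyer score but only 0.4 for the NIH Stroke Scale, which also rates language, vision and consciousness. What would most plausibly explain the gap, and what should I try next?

The two scores ask different things of your measurements. The arm Fugl-Meyer rates movement of the limb that the robot is testing. The NIH Stroke Scale gives that arm only a few of its 42 points, with the rest covering language, vision, consciousness, the legs and other functions. Two patients with similar reaching can therefore have quite different totals, and the robot captures those other deficits only indirectly.

I did consider whether the processing could create the gap. Selection limits the inputs, and two logistic units compress them further, which might discard signals useful for a composite score. However, explaining a difference of 0.3 would require a great deal of structure that this model misses, and correlated arm measurements are unlikely to hold it. Scaling preserves the information, and averaging seeds reduces the effect of poor fits. With one assessment per patient and selection inside the training folds, there is no important leakage to favour either outcome.

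The robot session also acts as a filter, since patients must be alert and able to follow instructions. That could narrow the NIH score range and lower R² even when absolute errors are respectable. It may contribute, and comparing the score's spread with the prediction error will help you judge how much, but the mismatch in content would remain.

The most plausible explanation is that arm measurements contain much less information about overall neurological deficit than about arm impairment. Next, use the same folds to predict the NIH motor items and the remaining items separately, expecting better performance for the motor portion, especially the affected arm. If you need the total, add simple measures of language, neglect, vision and alertness, ideally collected independently of the scale itself. One comparison with a more flexible model is reasonable, but I would expect new kinds of input to help much more than extra hidden units.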